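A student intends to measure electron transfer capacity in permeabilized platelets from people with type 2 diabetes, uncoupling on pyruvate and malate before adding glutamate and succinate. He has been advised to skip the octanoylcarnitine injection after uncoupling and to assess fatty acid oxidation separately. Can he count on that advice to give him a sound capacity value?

Yes, it gives capacity on the substrates he supplies. Call that uncoupled rate E. Late octanoylcarnitine can be followed by a loss of platelet flux, d, leaving a reading of E − d. Without the injection, any loss it causes disappears, whatever the mechanism, although ordinary drift can remain. E is specific to his mixture, since one that includes glycerophosphate and early octanoylcarnitine runs faster.

He should skip the injection, report E as capacity on pyruvate, malate, glutamate and succinate, and measure fatty acid oxidation in a parallel chamber stimulated with ADP.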